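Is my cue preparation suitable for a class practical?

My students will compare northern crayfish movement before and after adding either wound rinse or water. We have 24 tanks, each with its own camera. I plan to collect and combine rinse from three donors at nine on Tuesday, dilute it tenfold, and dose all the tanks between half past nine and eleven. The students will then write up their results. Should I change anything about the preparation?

Your last dose goes in two hours after collection, comfortably inside the working window of about 3.5 hours, so use the rinse fresh as planned. Trouble arises when testing spans days and each day gets its own donor, which costs animals and confounds donor with date. Freezing portions of one pool helps then, although success varies between labs and needs checking. Your tanks all share one batch on one morning, so freezing offers nothing. Give 20 mL per 10 L, and confirm that cue slows the animals more than water does.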